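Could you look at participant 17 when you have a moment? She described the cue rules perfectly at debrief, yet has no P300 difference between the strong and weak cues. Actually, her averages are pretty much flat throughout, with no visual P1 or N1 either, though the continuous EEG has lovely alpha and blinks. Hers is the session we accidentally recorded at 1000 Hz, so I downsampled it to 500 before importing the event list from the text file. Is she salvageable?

Very probably, yes. My bet is that the text file gives event latencies in samples at 1000 Hz, and they were read as samples at 500 Hz. That puts every marker at twice its true time, so you are averaging unrelated stretches of good EEG. Failing to learn wouldn't remove her P1 and N1.

Compare the last latency in the file with the number of samples in the downsampled recording. If I'm right, it will be nearly double, and about half her events will have been dropped or flagged as out of bounds.

Go back to the raw 1000 Hz file, import the events there, and then downsample, which rescales attached events in EEGLAB. Redo the epoching and artifact rejection, check the trial counts, and average all cues together at O1, O2 or PO7/PO8. Look for a P1 near 100 ms and an N1 at 150 to 200 ms before comparing conditions.

If the latencies are in seconds or milliseconds, check the import's time unit, then that the file is hers and shares the EEG's start time. A constant offset can be recovered from any trigger in the raw recording. Once her sensory responses are back, keep her whether or not the P300 differs. I'd only exclude her if the timing can't be reconstructed.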